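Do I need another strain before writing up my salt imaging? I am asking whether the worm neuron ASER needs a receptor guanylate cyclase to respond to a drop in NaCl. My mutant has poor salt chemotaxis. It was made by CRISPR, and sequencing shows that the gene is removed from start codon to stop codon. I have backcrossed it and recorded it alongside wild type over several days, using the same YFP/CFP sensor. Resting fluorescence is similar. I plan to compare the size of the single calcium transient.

You can go ahead with the strains you have.

The time to insist on another allele is when the mutation only alters regulation. A promoter deletion can spoil a behavior without acting as a null in the neuron under your objective. That is the difficulty with tax-2(p694), which leaves AFD with an exaggerated late CO2 rise even though the null, ot25, lacks that phase. In such cases you add the null and examine each phase, allowing for a fainter sensor if its promoter depends on the gene.

Your deletion runs from start codon to stop codon, so you already have the null. No cyclase can be left in ASER to explain a surviving response.

For each animal, take the mean ratio before the salt drop as R0 and the mean during the transient as Rf. Calculate (Rf − R0)/R0 with identical windows in both genotypes, and compare the groups. A smaller transient supports a role for the gene, while anything left over is produced without it. Describe the deletion's endpoints in your methods so that readers can see what was removed.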